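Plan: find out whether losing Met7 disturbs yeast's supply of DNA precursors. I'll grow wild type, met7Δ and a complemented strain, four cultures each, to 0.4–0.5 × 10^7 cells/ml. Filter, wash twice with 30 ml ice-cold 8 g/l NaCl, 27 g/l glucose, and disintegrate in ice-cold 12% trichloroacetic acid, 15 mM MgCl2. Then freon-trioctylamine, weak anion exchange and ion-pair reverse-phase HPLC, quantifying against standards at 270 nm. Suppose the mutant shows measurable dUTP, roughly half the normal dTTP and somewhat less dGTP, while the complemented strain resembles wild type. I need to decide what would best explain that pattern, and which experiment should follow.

Let's start with what Met7 does. It adds the polyglutamate tails that retain folates and make them good cofactors. Thymidylate synthase needs methylene-tetrahydrofolate to turn dUMP into dTMP, so if that step slows, we lose dTTP and accumulate dUMP, some of which gets phosphorylated to dUTP.

Could the wash produce this? Nucleotides turn over quickly, and the error wouldn't cancel if the mutant tolerated handling worse. But the wash is cold, brief and contains glucose, and it would have to halve dTTP selectively while raising dUTP. Energy loss should lower triphosphates broadly, so this is unlikely. We can keep the timing matched and check ATP relative to ADP.

What else differs between our strains? Cells lacking Met7 grow slowly and typically become petite, which can shift pools through cell size and cell-cycle distribution. That could contribute to the modest dGTP drop, but it explains dUTP poorly. Normalising to total NTPs and including a rho-zero MET7 strain would size that contribution.

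We should also be sure of the dUTP peak, since a small peak can hide a co-eluting metabolite that our pure standards lack. Its appearance alongside low dTTP makes coincidence unlikely, and treating an extract with dUTPase would confirm it.

So our best explanation is folate-limited thymidylate synthesis, with dUTP production outrunning Dut1. The lower dGTP fits too, because dTTP allosterically stimulates GDP reduction by ribonucleotide reductase, although weaker folate-dependent purine synthesis may contribute. Next, we should bypass the block by feeding thymidine to wild-type and mutant strains expressing thymidine kinase and a nucleoside transporter, since yeast cannot normally salvage it. Using the same extraction, we expect dTTP to recover, dUTP/dTTP to fall and dGTP to rise. If dGTP stays low, we test purine supply.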